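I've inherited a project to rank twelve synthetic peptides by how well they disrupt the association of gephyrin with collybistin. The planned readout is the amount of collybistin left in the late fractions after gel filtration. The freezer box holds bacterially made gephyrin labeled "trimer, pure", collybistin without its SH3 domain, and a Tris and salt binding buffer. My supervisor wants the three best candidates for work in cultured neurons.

Before ranking disruptors, I need something to disrupt. With these trimers in plain buffer, collybistin will elute free despite its SH3 deletion, and every peptide would look perfect.

I'll repurify gephyrin, keep the higher oligomers around 1.2 MDa, and add Folch brain lipids in dodecyl maltoside, since that pairing assembles best. Adding those lipids to the existing trimers is my fallback. I'll use about 17 µM of each component and allow 30 minutes on ice. Screening starts only when my peptide-free control puts collybistin in the void and collybistin with micelles alone stays out of it.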